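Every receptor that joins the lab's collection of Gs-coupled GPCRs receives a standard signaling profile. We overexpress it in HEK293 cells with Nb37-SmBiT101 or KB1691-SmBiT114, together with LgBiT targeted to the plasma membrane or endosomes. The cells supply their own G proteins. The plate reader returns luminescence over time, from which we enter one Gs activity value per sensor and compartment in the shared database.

The customary analysis calls the whole agonist-minus-vehicle response Gs, but both sensors also report Gq/11 activation. It therefore overstates Gs for receptors that engage both families, including VIPR1 and A2B, even when receptor-free wells are flat. Follow these steps for each receptor and location.

1. Harvest washed cells roughly 24 hours after transfection, allowing time for expression, and pellet them for 3 minutes at 500 × g.
2. Take them up in 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂. Include 5 µM coelenterazine-h as the luciferase substrate.
3. Fill two tubes from this suspension so that expression matches. **Add 1 µM YM-254890 to one to silence Gq/11**, and match the solvent in the other with 0.1% DMSO. This is the step that separates the pathways.
4. Transfer 100 µL per well to a white plate and **allow 30 minutes at 37°C** for inhibition to develop. **The compound stays in until the run ends.**
5. Collect 5 minutes of baseline at 30-second intervals, giving each well its own reference.
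6. Deliver agonist or vehicle to wells from both tubes and follow them for 30 minutes to capture early and late phases.
7. Divide readings by the well's baseline average. For each tube, subtract the vehicle average from the agonist average to remove drift.
8. Plot both curves before taking areas, since the surface Gq/11 component is fast and short-lived. **Enter the YM-254890 response as Gs.** Log DMSO minus YM-254890 as approximate Gq/11, because crosstalk may affect it.
9. Confirm specificity. The compound should abolish residual signal in Gαs/Gαolf double knockouts and leave Gαq/Gα11 double knockouts unchanged.

Omit the inhibitor only where the paired curves coincide. The supporting evidence is confined to two overexpressed receptors at high agonist concentrations and does not prove that either sensor binds Gq/11 directly.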